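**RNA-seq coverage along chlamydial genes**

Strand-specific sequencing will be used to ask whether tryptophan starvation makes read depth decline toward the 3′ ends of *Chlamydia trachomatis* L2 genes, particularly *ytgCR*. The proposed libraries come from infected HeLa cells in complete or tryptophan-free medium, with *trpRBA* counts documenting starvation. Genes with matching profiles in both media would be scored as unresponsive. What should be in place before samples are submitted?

Sequencing can only reveal polarity that the culture conditions produce. Removing tryptophan strongly induces *trpRBA* without shifting the balance between the ends of *ytgCR*, although indolmycin and interferon-gamma each shift it. The proposed libraries could therefore make a responsive gene look inert.

1. Include a third group in tryptophan-free medium supplemented with 120 µM indolmycin. This treatment is known to polarize *ytgCR* in these cells, and extra read depth cannot replace it.
2. Handle all groups in parallel in one HeLa stock, from hour 8 to hour 28 of infection, to keep the comparison fair.
3. Use rRNA depletion and random priming throughout, so that library preparation affects coverage similarly.
4. Divide mean *ytgCR* depth downstream of its three successive tryptophan codons by mean depth upstream. Normalize to complete medium to cancel shared positional bias.
5. Check *trpB* for starvation and *ctl0174* for a steady profile in those same libraries.

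If *ytgCR* stays level under both treatments, investigate before scoring anything. If it drops under both, withdrawal is adequate for this gene. If it drops only with indolmycin, make your polarity calls from the indolmycin libraries.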